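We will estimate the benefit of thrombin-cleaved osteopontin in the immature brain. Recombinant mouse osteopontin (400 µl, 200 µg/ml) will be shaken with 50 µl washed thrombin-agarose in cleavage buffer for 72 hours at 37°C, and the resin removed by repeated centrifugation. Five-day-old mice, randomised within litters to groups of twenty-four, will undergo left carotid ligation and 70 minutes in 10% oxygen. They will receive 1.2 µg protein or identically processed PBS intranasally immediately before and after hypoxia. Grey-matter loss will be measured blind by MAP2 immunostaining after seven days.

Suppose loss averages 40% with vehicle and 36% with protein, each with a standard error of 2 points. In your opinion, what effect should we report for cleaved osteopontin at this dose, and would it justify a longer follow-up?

I'll start with the size of the difference. Loss is 4 percentage points lower with protein, and the standard error of that difference is about 2.8 points. That gives a 95% interval from roughly 2 points worse to 10 points better, with p around 0.16.

Could incomplete cleavage be hiding a larger benefit? If half the protein stayed intact and inactive, the full effect might be appreciably bigger. But there is only 80 µg of substrate, a few nanomoles, shaken with a generous amount of resin for three days. Osteopontin is flexible, with an exposed thrombin site, and such digests normally take hours. Even allowing for slower immobilised enzyme, I'd expect mostly cleaved material, and a residual tenth would shift the estimate by less than a point. A gel of the preparation would confirm this and reveal any further degradation during the long incubation.

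I also wonder about thrombin leaking from the beads, since it can influence brain injury. However, it is covalently attached, the resin is washed and removed, and the vehicle goes through the same process. Any trace should be similar in both groups and is unlikely to cancel a substantial benefit.

I'd therefore report an estimated 4-point reduction in grey-matter loss, about 10% in relative terms, with a 95% interval of roughly −2 to +10 points, for two intranasal doses of 1.2 µg. That shows no clear protection, leaves a modest benefit possible, and argues against one much larger than a quarter of the injury. I wouldn't start a longer follow-up on this evidence alone. If a 4-point benefit would matter, confirming it would take roughly 100 pups per group for 80% power, so I'd first try a dose-ranging study at seven days and extend the follow-up only if a clearer effect emerged.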